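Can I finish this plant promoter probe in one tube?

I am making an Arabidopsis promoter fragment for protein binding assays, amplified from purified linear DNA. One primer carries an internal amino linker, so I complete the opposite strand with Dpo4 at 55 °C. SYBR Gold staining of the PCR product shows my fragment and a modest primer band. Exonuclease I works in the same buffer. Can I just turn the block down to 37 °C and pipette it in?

Only if that primer band were undetectable. Cooling lets spare primers anneal briefly to one another, and Dpo4, which remains active, can extend them before they are digested. The resulting dimers are double-stranded, resist Exonuclease I and may follow your probe through purification.

Take away the polymerase and dNTPs first by running a spin column as soon as the fill-in ends. Bring the eluate to 1X ThermoPol buffer, and digest that. How much dimer forms has not been quantified, so compare undigested and digested aliquots on a gel for new short products.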